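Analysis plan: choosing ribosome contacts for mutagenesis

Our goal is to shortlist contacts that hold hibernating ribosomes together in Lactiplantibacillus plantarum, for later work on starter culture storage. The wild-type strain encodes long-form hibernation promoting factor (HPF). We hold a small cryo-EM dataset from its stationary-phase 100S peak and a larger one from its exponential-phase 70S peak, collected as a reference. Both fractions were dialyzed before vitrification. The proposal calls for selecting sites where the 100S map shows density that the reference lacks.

The reference must be examined for dimers before any maps are subtracted. Long HPF is a stable dimer, so a ribosome can sediment at 70S with a spare binding domain and probably acquire a vacant partner afterward. True dimers may then be plentiful in both datasets. Subtraction would weaken the very contacts we want, while leaving useful particles out of the dimer map.

1. We will inspect full micrographs from both fractions and annotate dimers (D) and monomers (M) in a random subset. The share of ribosomes in dimers, 2D/(2D+M), will be reported as a property of each grid, with no inference about growing cells.
2. We will not designate wild-type 70S as dimer-free. Any such control will come from a strain lacking HPF or its C-terminal domain.
3. Automated picking will be tested against the annotations. Whole-dimer picks can land off center, and classification may fail to remove monomers. In that event we will pick manually.
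4. Pairs will be accepted only if they share a reproducible 30S–30S contact. Rotations of tens of degrees between conformations will be allowed.
5. Accepted dimers from both fractions will be classified jointly, with their origins recorded. They will be pooled if both origins are spread across the classes.
6. We will refine with a soft mask around one ribosome or 30S subunit, including the contact region, because flexibility blurs whole dimers.
7. Sites will be shortlisted from the interface in these verified dimers. Individual residues will be named only where the resolution permits. A contact will not be rejected for also appearing in the 70S dataset.

This expectation rests on one other species and one protocol, and the step at which pairing occurs is unknown. If pairs appear, we will test dialyzed 70S material for HPF by mass spectrometry and run it on a second gradient. A new 100S peak would establish that dimers exist before freezing.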